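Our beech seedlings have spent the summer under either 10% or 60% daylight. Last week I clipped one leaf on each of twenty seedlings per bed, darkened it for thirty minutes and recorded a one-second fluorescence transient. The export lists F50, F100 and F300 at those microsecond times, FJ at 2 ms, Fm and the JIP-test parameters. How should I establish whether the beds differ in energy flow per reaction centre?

Your beds may differ in how readily neighbouring photosystems exchange excitation. The JIP-test ignores this exchange and underestimates fluxes most where it is strongest, which can even swap the ranking.

Add four columns for each seedling:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^0.2
- C = (WE − W)/[VJ × W × (1 − WE)]

Scale ABS/RC, TR/RC, ET/RC and DI/RC by that row's 1 + C. Compare the beds before and after scaling, and publish the results side by side, labelling the scaled values as estimates from a connectivity model.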